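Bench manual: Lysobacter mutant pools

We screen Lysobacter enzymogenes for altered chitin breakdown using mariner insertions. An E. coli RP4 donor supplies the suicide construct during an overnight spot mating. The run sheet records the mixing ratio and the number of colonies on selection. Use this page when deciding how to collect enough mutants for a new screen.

Recorded colonies represent only recipients that survived conjugation. Without entry exclusion, plentiful donors can kill cells through repeated mating, so adding more may reduce the pool.

1. Carry RP4 trbK inside the transposon under Lysobacter-compatible expression signals, because recipients must make the protective protein themselves.
2. Test it beside the unmodified construct at 1:1 and 10:1, with time and recipient input fixed, to isolate its effect.
3. Counterselect donors and compare viable counts with an unmated spot to reveal killing.
4. Keep the condition yielding most mutants per spot, since percentages mask losses.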